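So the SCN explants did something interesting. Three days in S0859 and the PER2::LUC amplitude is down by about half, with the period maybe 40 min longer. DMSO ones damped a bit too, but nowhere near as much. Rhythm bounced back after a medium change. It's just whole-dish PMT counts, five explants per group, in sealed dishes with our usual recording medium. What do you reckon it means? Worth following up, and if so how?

It's worth following up, but I wouldn't call it a bicarbonate transport effect yet. Halved amplitude in whole-dish counts could mean weaker rhythms in each cell, cells drifting out of phase, or simply less light. Recovery argues against major cell death, although a medium change itself resynchronises explants and refreshes the medium. The 40 minutes is tentative, since three damping cycles give a poor period estimate.

My first guess is a reversible pH or metabolic disturbance. S0859 also inhibits monocarboxylate transporters, and luciferase output depends on pH and ATP. Check your recipe too, because sealed-dish media are usually HEPES buffered with only about 4 mM bicarbonate, which makes the target less certain. Desynchrony is my next bet, and the more interesting one, given the role of GABA in SCN coupling. That needn't involve transport, because 50 µM S0859 can block GABA-A responses in cultured neurons, though this is uncertain in explants or at lower doses.

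Start with the raw counts you already have. If mean signal and amplitude fell together, particularly within hours, suspect the reporter or metabolism. A steady mean with progressive damping fits a clock or coupling effect better. Normalise each explant to its own pretreatment amplitude.

Then repeat with about eight explants per group, recording five days of baseline, six of drug and five of washout. Use matched DMSO and roughly 3, 10 and 30 µM S0859, and measure medium pH at the end. At washout, give half the treated dishes fresh medium still containing drug. If they recover and stay strong, the medium change explains the rebound. A monocarboxylate transporter inhibitor such as AR-C155858 would show whether blocking lactate transport mimics the effect, and a constitutive luciferase reporter would test for simple dimming. Add a 10 µM gabazine group to see whether GABA-A block alone gives similar damping. If it does, record agonist-evoked GABA-A currents in TTX to check for block at your S0859 dose.

If the effect holds, borrow a bioluminescence camera. Strong cellular rhythms with scattered phases mean lost coupling, whereas uniformly weaker ones suggest an effect within cells. You'd then want a knockdown, starting with NBCe1, before naming the transporter.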